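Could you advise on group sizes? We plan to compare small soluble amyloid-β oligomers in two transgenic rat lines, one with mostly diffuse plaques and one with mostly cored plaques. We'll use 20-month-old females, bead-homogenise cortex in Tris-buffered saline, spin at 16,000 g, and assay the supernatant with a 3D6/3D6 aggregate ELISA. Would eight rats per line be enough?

Before counting rats, consider that you will measure only what an extraction releases, from groups that may hold their material with different firmness. Unequal release creates a bias that replication cannot shrink.

Biofilm staining suffers from this. Treated films can retain more dye than controls during ethanol extraction, so a real increase vanishes from perfectly precise readings.

Your cored plaques may be the tenacious film, staying in the pellet, while diffuse plaques shed pieces into the liquid. The ELISA doesn't distinguish those pieces from small oligomers, so you could wrongly call the diffuse line oligomer-rich.

In aged mice, a diffuse-plaque line can rank highest at 16,000 g and lowest at 100,000 g, probably because homogenisation disperses its deposits. In rats this is only a suspicion, so check it first. Take a few animals per line, split each supernatant, and spin one part at 100,000 g. Assay both in dilution series and calculate the sedimentable share, 1 − C100/C16, from the two concentrations. A larger share in the diffuse line would show that the gentler spin distorts your comparison. Then base group sizes on the variation in the 100,000 g values, which come closer to your question.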